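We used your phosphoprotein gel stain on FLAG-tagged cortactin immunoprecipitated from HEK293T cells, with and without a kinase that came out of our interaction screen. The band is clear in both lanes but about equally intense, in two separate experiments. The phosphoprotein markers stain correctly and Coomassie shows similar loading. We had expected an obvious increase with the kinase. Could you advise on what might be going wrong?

Most likely the stain is working, but basal phosphorylation is hiding the change. It reports total phosphate, and cortactin is already phosphorylated at many sites in cells, so one or two more may barely alter the signal.

To check, treat half of your washed beads with lambda phosphatase (about 400 units with manganese, 30 minutes at 30°C, without inhibitors or EDTA) and mock-treat the rest. A large drop confirms basal phosphorylation. Little change suggests nonspecific staining, so load less and destain longer.

For the next comparison, I would use a Phos-tag gel (start with 25 to 50 µM in 6 to 7.5% acrylamide), wash it in EDTA before transfer, and blot for FLAG. Compare empty vector, wild-type and kinase-dead, serum-starve overnight to lower the background, and lyse with fresh phosphatase inhibitors. If yours is a tyrosine kinase, an anti-phosphotyrosine blot is simpler.

If there is still no difference, confirm that the kinase is expressed and active, using autophosphorylation or a known substrate, since it may need a stimulus or partner. Then try mass spectrometry to compare individual sites, or an in vitro kinase reaction on dephosphorylated, thoroughly washed cortactin, where the stain should show an increase much more clearly. If those are negative too, the kinase may bind cortactin without phosphorylating it.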